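Staining for NG2 alongside a division marker is meant to count the dividing precursors of the brain's myelin-making cells. Unfortunately, dividing microglia, the resident immune cells, can label for NG2 too. Irradiate the brain and more of them divide, so your precursor count is inflated just where you hoped to see an effect.

Now take the heart. In injured mammals, smooth muscle actin flags activated fibroblasts. Cut a zebrafish heart, block regeneration with a protease inhibitor, and you get more stained cells, but they lack an independent fibroblast label. In both examples, a rule for naming cells has travelled further than the evidence for it.

Keep that in mind as we look at a proposal.

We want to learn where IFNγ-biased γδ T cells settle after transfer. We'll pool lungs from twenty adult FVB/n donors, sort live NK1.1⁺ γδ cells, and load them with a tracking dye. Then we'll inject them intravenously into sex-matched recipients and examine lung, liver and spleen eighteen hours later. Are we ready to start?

What tells us who is in that syringe? One antibody does, interpreted by a rule from other animals, and under new conditions other cells can satisfy such a rule. For NG2 or actin, read NK1.1. For the microglia, read lung Vγ6⁺ cells. We would probably inject mostly IL-17-biased cells and announce their destinations as those of IFNγ producers.

Here is the fact you have to know. In C57BL/6J, NK1.1 is higher on CD27⁺, IFNγ-biased cells. In FVB/n, it is higher on the CD27⁻, IL-17-biased ones, and we don't know why. So sort these donors on CD27, using a fluorescence-minus-one control, and accept cells with or without NK1.1. Before committing recipients, stimulate pilot aliquots of both CD27 fractions for three hours with PMA, ionomycin and brefeldin A, and stain for IFNγ and IL-17A.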